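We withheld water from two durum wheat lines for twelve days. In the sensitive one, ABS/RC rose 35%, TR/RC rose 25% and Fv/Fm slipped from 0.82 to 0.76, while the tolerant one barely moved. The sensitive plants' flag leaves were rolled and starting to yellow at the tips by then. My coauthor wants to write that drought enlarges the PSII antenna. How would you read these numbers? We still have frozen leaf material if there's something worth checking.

I'd read this as inactivation of PSII reaction centres, probably with early senescence. ABS/RC is absorption per active centre, so it rises when centres stop working, even if no antenna grows. A 35% rise could reflect about 26% fewer active centres per unit absorption, which fits the yellowing and lower Fv/Fm. TR/RC isn't independent support, because it equals ABS/RC multiplied by Fv/Fm.

I'd check these in order:

1. Reanalyse the existing traces. Lower RC/CSo would support centre loss, although rolling can affect values per area. Look for a K-band near 300 µs too, since donor-side damage steepens the initial rise and inflates both fluxes. Reduced excitation sharing between PSII units (connectivity) in wilted leaves can do the same. Multiply each trace's fluxes by 1 + C, where C = (WE − W)/[VJ × W × (1 − WE)], W = (F100 − F50)/(FJ − F50) and WE = 1 − [(FJ − F300)/(FJ − F50)]^(1/5), with times in µs. Report both versions, since the model is debated and a K-band also alters C.
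2. Measure total chlorophyll and the a/b ratio in buffered 80% acetone, using about five plants per line and treatment. A larger antenna should lower a/b, but senescence can too, so a fall alone is inconclusive. Use leaf area or dry mass, because drought distorts fresh mass.
3. If the claim is central, blot for D1 and Lhcb1 or Lhcb2. Falling D1 with steady Lhcb indicates core loss, whereas more Lhcb per area with steady D1 would support your coauthor.

If the rise survives correction, I'd write: "Drought increased apparent antenna size per active reaction centre in the sensitive line, consistent with partial inactivation of PSII centres." Otherwise, say that it depends on the connectivity model.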